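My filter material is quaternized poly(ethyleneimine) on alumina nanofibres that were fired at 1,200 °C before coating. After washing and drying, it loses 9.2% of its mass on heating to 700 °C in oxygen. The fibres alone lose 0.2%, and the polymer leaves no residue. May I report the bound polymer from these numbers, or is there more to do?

Quoting the raw 9.2% would count the fibres' own slight loss as polymer, but that is all you need to correct. A much larger error can arise with polyamines on oxidized carbon nanotubes, where the support apparently burns alongside the coating and nitrogen analysis is needed. Fired alumina is incombustible whether coated or bare, so your blank holds. Go ahead with the standard calculation, 100 × (9.2 − 0.2)/(100 − 0.2), and report 9.0% bound polymer on a dry basis, together with your heating conditions.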